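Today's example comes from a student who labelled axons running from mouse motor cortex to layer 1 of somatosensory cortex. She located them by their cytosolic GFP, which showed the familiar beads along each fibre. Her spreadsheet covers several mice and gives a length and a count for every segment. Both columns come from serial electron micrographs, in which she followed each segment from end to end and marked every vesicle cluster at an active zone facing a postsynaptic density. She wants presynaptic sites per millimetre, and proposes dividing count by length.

Look at what earned a mark: a synaptic specialization, seen by electron microscopy, anywhere along the segment. That makes her division correct.

When would we have to do more? Suppose she had counted the fluorescent beads. GFP shows axonal volume, so a bead might contain only a mitochondrion, or be an empty thickening, while a synapse on a slender stretch would go unseen. We would then multiply her density by p/s, where p is the fraction of beads that are synaptic and s is the fraction of presynaptic sites detected optically. Laboratories get mixed results for those fractions, so you would check both on your own axons, or report raw bead density with a sensitivity range.

But she used fluorescence only to find the axons. A bead without a synapse never entered her count, and a synapse between beads did. Applying a correction would put an error into a sound measurement.

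So we proceed as usual. First, confirm that each count and length cover the same stretch, with length measured along the axon's path in three dimensions. Keep the segments that have no synapses, because their length belongs in the denominator.

Second, for each mouse, add up the sites to get N, add up the lengths in millimetres to get L, and calculate N/L.

Third, average across mice and show each animal's value. Estimate the uncertainty by resampling animals, and axons within them, since sites on one axon are not independent observations.

Finally, state the pathway, layer, fixation and criteria for a synapse, so that readers know what the number applies to. She can report it as presynaptic sites per millimetre, just as she proposed.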